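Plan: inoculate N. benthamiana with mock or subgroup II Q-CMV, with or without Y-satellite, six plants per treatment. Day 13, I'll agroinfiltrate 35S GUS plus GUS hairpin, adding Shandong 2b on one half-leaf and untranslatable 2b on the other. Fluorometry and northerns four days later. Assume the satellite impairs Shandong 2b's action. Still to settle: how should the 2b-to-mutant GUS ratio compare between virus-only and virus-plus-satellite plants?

The hairpin generates siRNAs that destroy GUS mRNA, and 2b rescues expression largely by binding those siRNAs. The untranslatable half-leaf gives the silenced baseline for each plant, so the ratio between halves measures what the infiltrated Shandong protein adds.

Q-CMV makes its own 2b, which could lift that baseline. It is present in both halves, however, and would erase the comparison only if it already suppressed silencing so fully that Shandong 2b had little left to rescue. That is unlikely with the comparatively weak suppressor of a mild subgroup II strain, facing a strongly expressed hairpin. Direction also helps. The satellite tends to reduce helper accumulation, so any lift in baseline should be greatest in virus-only plants. That would shrink their ratio and slightly understate the satellite's effect. The mutant halves of mock and virus-only plants will show how large the lift is.

The 2b-to-mutant ratio should therefore be higher in virus-only plants and lower, closer to one, in virus-plus-satellite plants. Virus-only plants should show clear rescue, probably near the mock level. With satellite, the drop should come mainly from less GUS activity in the Shandong 2b half, with the mutant half remaining low. The northerns should follow suit, showing less rescued GUS mRNA.

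I'll calculate one ratio per plant and compare log ratios across the six plants per treatment. A ratio still above one with satellite would mean the impairment is partial.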